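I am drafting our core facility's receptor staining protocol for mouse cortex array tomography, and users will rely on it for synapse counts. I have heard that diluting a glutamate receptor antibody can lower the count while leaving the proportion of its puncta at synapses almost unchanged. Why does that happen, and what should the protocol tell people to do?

The likely explanation is that sparse labeling misses real synapses, although that has not been demonstrated. The effect itself is real for some validated receptor antibodies in this tissue: across about 100-fold dilution, counts per volume fall two- to eightfold while the proportion holds roughly steady.

A proportion alone therefore cannot certify a dilution. Have users compare their working dilution with five- and 25-fold weaker stains at identical settings, alongside no-antibody and shifted-reference controls. Among stains that clearly beat both controls, specify the weakest that maintains synapse density, unless going weaker gains over roughly 15 percentage points in proportion.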